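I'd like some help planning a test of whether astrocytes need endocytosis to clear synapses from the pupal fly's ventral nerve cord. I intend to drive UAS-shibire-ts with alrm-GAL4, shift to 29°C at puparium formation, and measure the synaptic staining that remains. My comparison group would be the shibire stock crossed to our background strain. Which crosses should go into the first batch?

Make those two, plus alrm-GAL4 × the same background. Another glial driver, repo-GAL4, by itself leaves at least half of muscle 4 junctions undismantled after 7 h at 29°C, when UAS-only controls are almost normal. That is not established for your driver or tissue, but your comparison would mistake any such effect for shibire's.

Rear and shift the three together, then score several animals each blind. If both controls clear synapses equally well, proceed. If both clear poorly, recheck staging and scoring. Report both, and count only retention beyond the driver-only level as shibire's effect.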